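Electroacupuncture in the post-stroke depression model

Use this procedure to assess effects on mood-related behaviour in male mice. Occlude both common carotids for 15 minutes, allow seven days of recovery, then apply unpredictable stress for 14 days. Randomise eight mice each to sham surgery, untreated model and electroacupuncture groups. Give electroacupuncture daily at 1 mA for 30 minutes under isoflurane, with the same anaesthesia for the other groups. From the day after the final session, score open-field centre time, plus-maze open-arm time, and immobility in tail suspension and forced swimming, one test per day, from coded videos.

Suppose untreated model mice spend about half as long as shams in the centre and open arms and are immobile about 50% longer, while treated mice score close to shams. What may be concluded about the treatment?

If your conclusion turned out wrong despite randomisation, coded videos and matched anaesthesia, the likeliest hidden cause would be that all four tests depend on movement. A weak or sluggish mouse might stay by the walls, avoid open arms and struggle less, so a treatment that restored movement could appear to improve mood. Agreement among the tests would not expose that.

The motor deficit would need to be substantial to halve exploration of exposed areas and raise immobility by half. Brief bilateral carotid occlusion mainly injures vulnerable forebrain neurons, particularly in the hippocampus and sometimes the striatum, and does not usually cause the lasting limb weakness of a large focal infarct. Testing begins at least three weeks later, when gross mobility has generally recovered. Stress can reduce activity somewhat, but a purely motor explanation for this whole pattern is the less likely reading.

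The treatment could also alter arousal. Sedation would increase immobility, which is opposite to your result, and isoflurane clears quickly and is given to every group. Stimulation could mimic improvement, but it would have to persist for several days after the last session and bring all four measures close to sham values. That is also unlikely. Total distance, speed and closed-arm entries can be extracted from your existing videos to check both possibilities without more animals.

You may conclude that this electroacupuncture regimen reduces anxiety-like and depression-like behaviour in male mice exposed to ischaemia plus stress, bringing scores close to sham levels in the days after treatment. Report the locomotor measures alongside, and narrow the claim only if they show large parallel differences. The design does not establish that the benefit is specific to the acupoints, or whether it acts on the ischaemic or the stress component.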